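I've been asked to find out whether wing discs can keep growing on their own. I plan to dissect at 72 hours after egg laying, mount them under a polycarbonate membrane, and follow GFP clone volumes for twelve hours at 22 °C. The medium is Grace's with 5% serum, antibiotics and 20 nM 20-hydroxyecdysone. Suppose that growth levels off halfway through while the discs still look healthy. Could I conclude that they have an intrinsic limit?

I would be crediting the tissue with a behaviour seen in just one artificial environment, and one developed mainly for a later stage. Isolation takes away what the body removes as well as what it supplies. An inhibitor that is normally cleared may linger, and the tissue can slow down without looking ill.

My discs are younger than those the medium was meant for, and the inhibitor is probably adenosine, which can restrain fly cell proliferation and which larvae destroy with secreted enzymes. I could therefore underestimate their capacity and report a shortcoming of my dish as a property of the organ.

So a plateau alone wouldn't justify that conclusion, or a claim that insulin is missing. I'll first culture sibling discs from dissection with either vehicle or adenosine deaminase at 8.3 ng/ml, which is 41.5 µl of a fresh 10 µg/ml dilution per 50 ml. The support for this is qualitative, so I can't predict the size of any gain. I'll compare hourly volume growth and late mitoses, keeping some discs unimaged to reveal light damage. If the enzyme prolongs growth, the plateau depended on the medium, though that wouldn't prove adenosine responsible. Only if it doesn't will I turn to oxygen, compression and insulin signalling.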